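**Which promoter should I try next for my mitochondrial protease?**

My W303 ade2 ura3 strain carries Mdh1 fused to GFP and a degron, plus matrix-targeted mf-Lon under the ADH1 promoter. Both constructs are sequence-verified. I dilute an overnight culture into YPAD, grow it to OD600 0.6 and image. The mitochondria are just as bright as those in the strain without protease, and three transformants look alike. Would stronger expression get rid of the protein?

**Best answer**

Change the culture before changing the promoter. In ade2 yeast, mf-Lon degrades tagged matrix proteins detectably only once adenine runs low and growth slows, even when it is expressed constitutively. Log-phase cells in YPAD can therefore look negative with perfectly good constructs.

1. Make medium containing 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L of each other standard amino acid, 76 mg/L uracil and 7.6 mg/L para-aminobenzoic acid. Do not top up the adenine to keep the cells white, because 50 mg/L blocks degradation even in synthetic medium.
2. Put a fresh colony into 5 mL in a 50 mL tube. Do the same for protease-free and degron-free strains, and keep a culture of your test strain in high adenine as an uninduced control.
3. Shake at 30°C and 180 rpm for 16–18 hours. **Do not dilute back in the morning.** A culture started at OD600 0.2 takes around five and a half hours just to begin degrading the target.
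4. Look for reddening, which signals adenine depletion, and check GFP before harvesting. The red pigment accumulates in vacuoles and fluoresces in the mCherry channel, so be careful with red markers.
5. Harvest all the cultures together and compare them at identical settings. Untagged mitochondrial GFP gets brighter during induction, which makes an earlier control misleading.

With a responsive target, expect most cells to lose most of their signal. If you later tag a protein that also lives outside mitochondria, blot isolated mitochondria treated with proteinase K, since the outside pool can conceal the loss.

Simply leaving the adenine supplement out of YPAD is untested, so use the defined recipe. Nobody knows the mechanism, and the evidence comes mainly from reporter imaging in W303 ade2. Your high-adenine tube will show whether the same dependence holds for Mdh1.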